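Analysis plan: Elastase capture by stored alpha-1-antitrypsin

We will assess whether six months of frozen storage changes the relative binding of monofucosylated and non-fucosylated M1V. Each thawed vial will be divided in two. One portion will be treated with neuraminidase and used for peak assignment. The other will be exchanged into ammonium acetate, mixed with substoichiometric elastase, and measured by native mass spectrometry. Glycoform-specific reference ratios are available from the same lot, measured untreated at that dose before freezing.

The existing references will be applied directly. They would mislead if binding were measured after desialylation, which leaves core fucose on M1V but cancels its advantage. Here, neuraminidase touches only the assignment portion, so both the binding samples and the references retain their sialic acids. We will calculate R = complex intensity/free inhibitor intensity for each glycoform, and F = R(monofucosylated)/R(non-fucosylated) for matching pairs, across at least three independent experiments. Each result will be compared with its own prefreezing value, and no digestion correction is needed.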